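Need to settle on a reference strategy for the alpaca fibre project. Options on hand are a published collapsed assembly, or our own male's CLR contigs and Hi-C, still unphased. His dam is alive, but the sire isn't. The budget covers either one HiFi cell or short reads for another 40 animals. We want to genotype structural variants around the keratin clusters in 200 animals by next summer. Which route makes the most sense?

I'd spend the money on HiFi from your male and assemble it with his existing Hi-C in hifiasm. Keratin and keratin-associated protein clusters are full of similar genes that collapsed and CLR assemblies can misrepresent, and 40 more short-read genomes won't fix that. Hi-C phasing needs neither parent, so the missing sire is no obstacle.

This assumes that the 200 animals already have short reads or separately funded genotyping, and that the cell is a Revio, giving roughly 30×. A Sequel II cell gives only about 10×, too little for a good phased assembly.

- Extract high molecular weight DNA from fresh blood, aim for a 15 to 20 kb library, and book the run now.
- Check that both haplotypes cross each cluster without gaps or jumps in read depth, using the CLR reads as supporting evidence.
- Build a Minigraph-Cactus graph from his two haplotypes and the published assembly, keeping the published coordinates for annotation.
- Genotype with PanGenie or vg, ideally at 10 to 15× or more. Use read depth as well for copy number, which graphs handle poorly in tandem arrays.
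- Pilot on about 20 animals and confirm a handful of variants by PCR or ddPCR before running the rest.

The main limitation is that one male supplies only two haplotypes. Run Manta or Delly across the herd to find additional variants, and add any other good alpaca assemblies to the graph.

If the cell is a Sequel II, or those 40 animals are needed to reach 200, I'd buy the short reads instead. Phase your CLR assembly with FALCON-Unzip and FALCON-Phase if you still have the raw reads, and accept weaker calls within the arrays. FALCON-Phase can trim off structurally different haplotig ends that don't align, so compare minced length with the input, allowing for unplaced haplotigs, and edit the placement script to keep whole haplotigs if much is lost. Call variants from its unzip-style output and confirm them with spanning reads, since pseudohaplotypes look homozygous wherever a haplotig is missing. If most of the herd has no genotyping budget, use the HiFi assembly to design inexpensive breakpoint assays.

Either way, bank blood from the dam now, since her reads would later give you an independent check on phasing.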